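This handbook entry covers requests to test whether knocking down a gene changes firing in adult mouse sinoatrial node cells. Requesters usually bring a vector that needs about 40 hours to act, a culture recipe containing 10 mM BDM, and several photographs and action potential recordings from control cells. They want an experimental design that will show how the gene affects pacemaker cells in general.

Establish that control cultures remain representative before testing the gene. With BDM, expect shorter cells and fewer spindles by 40 hours, as with no uncoupler. The few unchanged cells can give excellent recordings, but a knockdown effect measured in them may describe only an unusual minority.

1. Replace BDM with 20 µM (S)-nitro-blebbistatin, because it maintains both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM maintains length but loses some spindles. Avoid borrowing doses from other species, since they may not transfer.
2. Divide about three pilot isolations among the candidate drugs and unsupplemented medium. The evidence is thin and laboratories disagree, so confirm the benefit here.
3. Seed onto laminin with the assigned drug and 10% serum. Allow four hours at 37°C for attachment, then move to serum-free medium with the drug and control vector.
4. Capture wide fields at random positions at 0 and 40 hours, so that appearance cannot influence sampling.
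5. Compute 100 × elongated cells / all cells. Always include rounded cells in the denominator, because omitting them hides the decline. Track cells per field to detect detachment.
6. Trace midline lengths and specify whether rounded cells were measured. Fresh cells are roughly 90 µm long. Show length beside spindle percentage, with both axes starting at zero, since spindles can become scarce while staying long.
7. Set the sample size for the shape comparison from the pilot's decline and variability, aiming to detect a decrease in BDM.
8. Wash out the drug, then compare cultured controls with fresh cells for firing rate, maximum diastolic potential and action potential amplitude. Compare membrane HCN4 staining too, because shape alone does not establish function.
9. Test knockdown against control vector within each isolation in the verified medium, again after washout. Repeat the checks if expression takes longer than 40 hours, as later preservation is not established.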